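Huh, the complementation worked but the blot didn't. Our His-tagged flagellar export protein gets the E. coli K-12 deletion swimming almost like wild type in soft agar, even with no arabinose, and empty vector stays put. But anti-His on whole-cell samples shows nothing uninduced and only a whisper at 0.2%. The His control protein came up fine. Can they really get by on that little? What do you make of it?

Yes, they very plausibly can. A cell builds only a handful of flagella, and the membrane export components are needed at roughly one to nine copies each, so tens to a few hundred molecules may suffice. Leak from an arabinose promoter on a multicopy plasmid can supply that while staying below anti-His detection. Soft agar is also forgiving of reduced export. With the empty vector staying put, I'd believe the complementation.

The faint induced band has a few likely explanations:

- The protein may simply accumulate poorly, since unassembled subunits are often degraded. Sample one to two hours after induction, in medium without glucose.
- Boiling may be aggregating it, even if your His control tolerates heat. That's likeliest for an integral membrane component, but globular, membrane-associated proteins can occasionally lose signal too, so check even if yours is FliH or FliI. Sonicate on ice with protease inhibitors, add sample buffer, and compare 15 minutes at room temperature with a boiled aliquot. Run empty vector alongside, and blot the stacking gel too. If it's membrane-bound, loading an unboiled membrane fraction will enrich it.
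- The tag may be clipped or poorly recognised. Your control shows that the detection works, but anti-His sensitivity varies considerably between proteins. Switching to 3xFLAG is the best fallback, followed by another motility check.

The quickest test of the leak idea is to repeat the swim with D-fucose, which antagonises AraC induction and may lower basal expression. Reduced swimming would support it, though no change wouldn't rule it out. Avoid using glucose for this, because it also represses flhDC and reduces motility by itself.

If you only need to show that the tagged protein functions, confirm it with a few fresh transformants and move on. If you plan to compare mutants, get the blot working first, so you can distinguish inactive protein from absent protein.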